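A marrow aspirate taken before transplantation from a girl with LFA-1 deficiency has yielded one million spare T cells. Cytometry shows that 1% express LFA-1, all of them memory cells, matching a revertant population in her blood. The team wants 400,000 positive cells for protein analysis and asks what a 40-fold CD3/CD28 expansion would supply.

Sort the positives uncultured and shrink the assay to fit, because revertant memory cells may not divide, even when purified. Starting from N cells with positive fraction f, net expansions R for revertants and D for deficient cells yield fNR and (1 − f)ND cells. The positive fraction becomes fR / (fR + (1 − f)D). With R = 1 and D = 40, the original 10,000 positives remain 10,000, now only about 0.025%. The evidence is sparse and comes from blood, so check a marrow aliquot with division dye.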